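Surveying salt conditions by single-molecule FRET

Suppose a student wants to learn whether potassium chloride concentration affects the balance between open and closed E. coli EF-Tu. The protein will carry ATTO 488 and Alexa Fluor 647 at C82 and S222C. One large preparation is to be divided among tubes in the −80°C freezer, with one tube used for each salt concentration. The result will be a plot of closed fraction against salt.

The series should be run on freshly labeled protein that has never been frozen. Informal experience suggests that freezing and thawing this construct can add a population at a FRET efficiency of about 0.9 to 1, even with flash-freezing in 25% (w/v) glycerol. Since high FRET means closely spaced dyes, these molecules could be counted as closed. Their appearance is unpredictable, so using one tube per condition could turn differences between tubes into an apparent salt effect.

Begin with a GDP reference in the standard buffer, because nonphosphorylated EF-Tu is predominantly open with GDP. Incubate 0.5 to 1 μM protein with 10 mM nucleotide for two hours at 37°C, then dilute to 50 to 100 pM protein in 1 mM nucleotide. The wait addresses a separate, equally anecdotal problem, in which immediate measurement gives a higher closed-to-open ratio. It is long enough when extending it leaves the ratio unchanged. The reference should be reproducibly dominated by the open state, with no distinct population above about 0.9.

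If repeated labeling is too costly, test storage first. Compare the fraction above 0.9 in several thawed aliquots and in unfrozen portions of equal age, with and without glycerol. A rise only after thawing means that freezing should be avoided. A rise in unfrozen portions too calls for shorter storage, or for a different buffer if only glycerol portions are affected. Aliquots that repeatedly match fresh protein can serve as backups, provided each is checked with GDP in the standard buffer.

Is fresh protein certain to solve the problem? No, because the cause has not been identified. It does avoid freezing, storage and added glycerol together, and the reference shows whether that has sufficed. Start the salt series once the reference is clean, and replace any thawed tube whose high-FRET fraction has risen with newly labeled protein.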